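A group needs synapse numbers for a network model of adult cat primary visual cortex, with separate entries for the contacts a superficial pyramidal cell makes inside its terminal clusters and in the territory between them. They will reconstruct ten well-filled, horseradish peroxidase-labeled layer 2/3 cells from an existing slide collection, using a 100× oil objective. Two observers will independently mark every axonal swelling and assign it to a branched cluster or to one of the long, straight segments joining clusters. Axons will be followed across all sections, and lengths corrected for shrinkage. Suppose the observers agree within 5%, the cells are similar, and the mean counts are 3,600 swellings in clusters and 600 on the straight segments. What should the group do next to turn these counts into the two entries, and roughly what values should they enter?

Agreement within 5% tells me that the observers see the same swellings, but the model needs synapses, which a light microscope cannot resolve. Good filling and tracing across all sections limit the loss of branches, shrinkage affects lengths rather than counts, and the similarity of the cells makes the means useful. What remains is how many synapses a swelling represents in each location.

On the fine branches within clusters, swellings are generally boutons making about one synapse each. Some make two, some make none, and a few synapses occur without an obvious swelling. These modest errors partly cancel, so I am comfortable with a conversion near one there.

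Can I carry that conversion over to the straight segments? These are the trunks that conduct impulses between clusters, and in adult cat cortex they are often myelinated. Peroxidase fills the axon inside the sheath without clearly showing the sheath itself. Such an axon can bulge around mitochondria or become beaded during fixation, but a bulge wrapped in myelin cannot contact a dendrite. Both observers, told to mark every swelling, would count it. Unmyelinated stretches can bear true boutons, so I cannot assume zero either.

This uncertainty barely threatens the overall scale, since the straight segments hold only one seventh of the 4,200 swellings. It could, however, account for most of the second entry. Entering 600 might give the model substantial connections in territory that the axon mainly passes through, blurring the patchiness the two entries are meant to capture. More counting at 100× would not settle it.

I would next take a few dozen mapped swellings of each class, from several cells, through serial electron microscopy, using comparable tissue if the slides cannot be re-embedded. Each count should then be multiplied by its own measured synapses per swelling. Meanwhile, I would enter about 3,600 for clusters with fair confidence, and about 200 between them, marked as a guess, running the model from zero to 600 until that measurement replaces it.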